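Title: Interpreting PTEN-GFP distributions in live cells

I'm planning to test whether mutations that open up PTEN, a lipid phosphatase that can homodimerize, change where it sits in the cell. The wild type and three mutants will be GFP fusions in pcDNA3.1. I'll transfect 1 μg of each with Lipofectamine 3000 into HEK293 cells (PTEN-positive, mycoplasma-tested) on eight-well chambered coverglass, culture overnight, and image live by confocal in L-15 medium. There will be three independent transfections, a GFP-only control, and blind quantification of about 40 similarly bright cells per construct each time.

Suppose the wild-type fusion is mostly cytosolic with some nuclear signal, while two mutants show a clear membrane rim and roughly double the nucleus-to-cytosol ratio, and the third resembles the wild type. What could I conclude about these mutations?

We are watching tagged PTEN in cells that also make their own, so let's ask whether mixed dimers could produce the pattern. Expression from pcDNA3.1 in HEK293 cells usually far exceeds the endogenous level, leaving too little host protein to redirect most of the fusion. That background is also shared by all constructs, which we compare at similar brightness. Pairing with normal PTEN would more likely soften a mutant's phenotype than create a rim and a doubled ratio.

Could cleavage to free GFP explain the nuclear signal? We would need a large share of the fluorescence to be cleaved, specifically in those two mutants, and it could only move their distribution towards that of the GFP-only control. It cannot produce a rim, so redistribution of the fusion is the simpler explanation.

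We can conclude that two mutations increase PTEN-GFP's plasma membrane association and roughly double its nuclear level relative to cytosol in these cells. That fits the idea that opening exposes surfaces used for membrane binding and nuclear accumulation. The third has no detectable effect on localization under these conditions. It may open the protein less or also disrupt a targeting surface, since the images do not directly measure conformation or phosphatase activity.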